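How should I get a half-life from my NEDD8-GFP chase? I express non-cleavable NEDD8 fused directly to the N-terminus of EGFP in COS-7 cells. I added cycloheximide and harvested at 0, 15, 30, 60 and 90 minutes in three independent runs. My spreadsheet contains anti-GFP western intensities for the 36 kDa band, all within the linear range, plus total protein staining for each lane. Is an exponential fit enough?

Normalize each fusion band to its lane's total protein, then fit the decay as you proposed. Express each run relative to its own zero time point and fit I(t) = A × exp(−kt). The half-life is ln(2)/k. Fit the runs separately and report their mean and spread. Inspect the residuals too, and if the curve clearly levels off above zero, allow a plateau and report it.

Your construct does have a drawback when people measure its fluorescence. In mammalian cells, NEDD8 placed immediately ahead of GFP leaves the protein nearly dark, so cytometry misses much of any change in its amount. Such experiments need a spacer of around eight residues and a check of brightness against protein level.

Your numbers come from antibody detection, however, which sees the denatured fusion whether or not it ever glowed. Quantifying the 36 kDa band also excludes free GFP, which runs near 28 kDa. You can calculate the half-life from the spreadsheet you have, with no recloning.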